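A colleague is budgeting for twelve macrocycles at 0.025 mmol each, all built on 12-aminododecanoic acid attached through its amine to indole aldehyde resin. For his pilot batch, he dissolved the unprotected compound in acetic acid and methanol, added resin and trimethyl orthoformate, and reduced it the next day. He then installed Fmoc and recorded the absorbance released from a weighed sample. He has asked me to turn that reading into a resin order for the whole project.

The order depends on loading, and this pilot probably sets it needlessly low. His solvent is right for a poorly soluble amino acid. However, although orthoformate seems the natural partner for acid, a large excess of 3 Å molecular sieves can give around triple the loading. He risks buying three times the resin he needs.

I recommend repeating the pilot on 150 mg (about 0.12 mmol) as follows.

Place the resin in a 50 mL polypropylene tube with 5 g of sieve beads and 5 mL of anhydrous methanol. Add 20 equivalents of amino acid, completely dissolved in 7.5 mL of glacial acetic acid. Shake the tube on its side at 37 °C for 18 hours.

Pour the resin suspension away from the sieves, and rinse them repeatedly with that same liquid. Only then add 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol. Stir at room temperature for 18 hours, vented in a hood because hydrogen evolves and HCN may form. Collect the liquids as cyanide waste.

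Wash with methanol until no dust remains, since dust would count as resin mass, and dry to constant weight. Swell in DMF and react for 2 hours with 3 equivalents of Fmoc-OSu and 9 of DIPEA. Rinse with DMF, methanol and abundant dichloromethane. Protect the carboxyl over 18 hours with 2 equivalents of trityl chloride and 10 of DIPEA in dichloromethane, then wash and dry. Remove trityl before ring closure with 80:15:5 acetic acid/methanol/triisopropylsilane for 1 hour.

Assay by piperidine release at 301 nm with a 1 cm path. Loading (mmol/g) equals absorbance × volume (mL) × dilution factor / (7.8 × sample mass in mg). Dividing the project's 0.30 mmol by that value gives the grams of loaded resin required.

The threefold figure has limited support and may shift with chain length, so he should order from the new reading and assay every later batch.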